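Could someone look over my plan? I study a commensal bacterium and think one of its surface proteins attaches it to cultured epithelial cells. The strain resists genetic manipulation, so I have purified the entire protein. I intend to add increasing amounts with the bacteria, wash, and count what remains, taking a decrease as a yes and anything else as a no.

That rule could reject a true adhesin. The entire protein may rebind bacteria and fasten them to the cells, hiding competition or even multiplying attachment tenfold. Check its binding to bacteria and host cells separately by flow cytometry. If it binds both, express just the ligand-binding domain, and verify that this keeps host binding while bacterial binding drops to background. Use that fragment as your competitor, with the entire protein and an irrelevant control alongside. Fewer attached bacteria with the fragment support your hypothesis, even if the entire protein gives more.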